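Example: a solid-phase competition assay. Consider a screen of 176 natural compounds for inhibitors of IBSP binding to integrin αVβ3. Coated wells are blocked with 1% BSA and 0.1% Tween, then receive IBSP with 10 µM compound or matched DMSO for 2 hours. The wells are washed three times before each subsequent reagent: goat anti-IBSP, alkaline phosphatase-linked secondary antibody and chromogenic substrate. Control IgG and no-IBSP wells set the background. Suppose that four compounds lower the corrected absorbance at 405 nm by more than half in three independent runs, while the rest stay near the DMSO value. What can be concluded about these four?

If these four turned out to be false leads, where would I have been fooled? The IgG and no-IBSP wells define background, but neither shows what a compound does during the binding step or whether it lingers afterwards.

I first wonder about colour or phosphatase inhibition, both plausible with natural products. However, nine washes separate the compounds from the substrate, and the enzyme arrives only after six. Enough would have to survive to halve the signal, which is unlikely.

Could a compound aggregate or damage one of the proteins instead? That would really reduce binding, though nonspecifically, and it would repeat across runs. At 10 µM after BSA and Tween blocking, with 172 compounds inactive, I see no sign of general assay fragility, although an individual hit could still act this way. Chelation is less plausible, since 10 µM compound could hardly deplete the roughly millimolar cations normally used for integrin binding.

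I would conclude that these four are reproducible inhibitors of IBSP binding to αVβ3 in this assay at 10 µM. The screen doesn't establish which protein they act on, their selectivity or their activity in cells. I would take them into dose-response tests with detergent present, an unrelated binding pair and a cell adhesion assay.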